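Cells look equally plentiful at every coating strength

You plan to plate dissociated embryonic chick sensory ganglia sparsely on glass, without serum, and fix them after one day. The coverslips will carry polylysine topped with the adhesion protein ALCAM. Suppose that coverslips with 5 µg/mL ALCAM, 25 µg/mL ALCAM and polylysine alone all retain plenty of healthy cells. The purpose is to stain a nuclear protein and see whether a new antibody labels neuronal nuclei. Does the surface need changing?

The surface is fine, and ordinary coating is the right choice.

Similar-looking coverslips matter when the question is whether the coating protein is active. In sparse, serum-free, one-day chick sensory cultures, bare glass gives axons as long as ALCAM-coated glass does, and non-neuronal attachment hardly tracks the coating dose. ALCAM nevertheless supports growth and density-dependent attachment when tethered on a nonstick background. Labs report differing results, so people measuring that activity need to check their own blanks and dose series.

Your experiment asks which nuclei an antibody labels. The coating only has to hold cells through staining, and it makes no difference which part of the surface does the holding. Proceed in the usual way.

1. Cover clean coverslips with polylysine according to your standard protocol, and rinse them well with sterile water. Since polylysine alone retains enough cells, you can save the ALCAM.
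2. Plate the dissociated cells sparsely enough that individual nuclei will be distinct, and culture them for one day.
3. Fix them as the antibody supplier recommends, typically with 4% paraformaldehyde for about 15 minutes at room temperature.
4. Rinse three times with phosphate-buffered saline. Pipette against the wall of the well so that the stream does not dislodge cells.
5. Permeabilize with 0.1% Triton X-100 for about 10 minutes, then incubate in your usual antibody blocking buffer.
6. Apply the new antibody together with a neuronal marker raised in a different species. Include your customary control without primary antibody.
7. Wash, add the matching fluorescent secondary antibodies, wash again, and counterstain the DNA.
8. Mount the coverslips and image them with the same settings, noting whether the new signal lies in the nuclei of marker-positive cells.

Use the polylysine coverslips and go ahead with the staining.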